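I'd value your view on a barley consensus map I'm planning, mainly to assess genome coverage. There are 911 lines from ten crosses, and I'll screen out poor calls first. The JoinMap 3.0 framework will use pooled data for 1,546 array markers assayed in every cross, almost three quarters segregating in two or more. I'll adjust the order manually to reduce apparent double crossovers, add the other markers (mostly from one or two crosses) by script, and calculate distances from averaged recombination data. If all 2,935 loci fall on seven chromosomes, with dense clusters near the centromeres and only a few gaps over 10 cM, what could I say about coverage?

Your map responds to recombination between polymorphic markers, so the useful question is whether poor coverage could produce the same picture. A long unmarked interval would normally appear as a large gap or a split linkage group, and you would have few of the former and none of the latter.

Pooling could force a compromise order, and editing out double crossovers could shorten distances somewhat. To fake good coverage, though, these would have to scatter markers across truly empty intervals of 10 to 20 cM. With over 1,100 framework markers bridging crosses and 911 lines, errors should mostly be swaps among close neighbours. Markers added from single crosses are less precisely placed, but checking the gaps in the framework alone would show whether they matter.

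Physical distance is also invisible to this readout. Barley recombines very little around its centromeres, so the clusters are expected and can span huge stretches of DNA. They don't show that those regions are physically marker-rich. Likewise, anything beyond the terminal markers cannot appear as a gap.

You could reasonably say that the map gives dense, nearly continuous genetic coverage of all seven chromosomes, apart from the few gaps you list. Assuming a typical barley length of roughly 1,100 to 1,200 cM, that is about one locus per 0.4 cM. Report the number of distinct positions and the gap distribution too, since clustering flatters that average. Keep the claim to genetic coverage, and note that any single cross will segregate for only a subset of the markers.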